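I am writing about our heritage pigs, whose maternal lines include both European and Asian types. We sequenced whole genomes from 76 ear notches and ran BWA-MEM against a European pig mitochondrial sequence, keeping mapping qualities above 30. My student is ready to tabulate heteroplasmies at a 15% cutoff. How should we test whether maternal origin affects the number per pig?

Your Asian-type pigs are likely to score higher through reference distance alone, and those filters will not protect you. Have your student sort the animals into lineages with a coding-region tree, discarding none for mixed calls yet. Select one complete sequence near the base of each lineage, remap, and apply a rank test to the counts each pig gets on its own lineage's sequence. Filter only after that remapping. The inflation in pigs could be large or modest, so gauge it by also aligning each group to the other's reference under identical settings.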